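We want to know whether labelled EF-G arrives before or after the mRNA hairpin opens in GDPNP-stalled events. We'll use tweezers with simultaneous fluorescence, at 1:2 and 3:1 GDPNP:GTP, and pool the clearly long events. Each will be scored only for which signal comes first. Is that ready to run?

Pooling across mixtures of blocker and substrate calls for thought, because a bound enzyme that can exchange one for the other stays stuck longer when blocker dominates. EF-G probably does this, escaping once GTP replaces GDPNP, so expect longer stalls as well as more of them at 3:1. A pooled lifetime would be misleading.

However, that exchange affects when EF-G leaves after unwinding. You are scoring the order of arrival and unwinding, which is already settled by then, and no extension of the stall can reverse it. You aren't drawing any conclusion from durations or frequencies. Go ahead with both mixtures, pool the events and score the order as planned.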